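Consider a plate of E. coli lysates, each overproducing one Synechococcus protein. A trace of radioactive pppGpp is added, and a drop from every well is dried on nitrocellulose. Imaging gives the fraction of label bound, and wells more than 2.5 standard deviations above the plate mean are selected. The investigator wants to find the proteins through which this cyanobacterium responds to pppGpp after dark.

With trace probe, bound/free = Σ[protein]/Kd, summed over all binders, including GTP-binding proteins. These can raise both the mean and the spread in Z = (fraction bound − mean)/standard deviation, pushing selective binders below the cutoff and out of any follow-up.

Unlabeled GTP divides each term by 1 + [GTP]/Kd(GTP). Terms for tight GTP binders collapse while selective terms barely change, so hidden binders can emerge, although targets of both nucleotides fade.

Therefore, screen every well with and without 100 µM GTP, score the conditions separately, and accept Z above 2.5 in either. The typical gain is unknown, so verify newcomers after purification.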